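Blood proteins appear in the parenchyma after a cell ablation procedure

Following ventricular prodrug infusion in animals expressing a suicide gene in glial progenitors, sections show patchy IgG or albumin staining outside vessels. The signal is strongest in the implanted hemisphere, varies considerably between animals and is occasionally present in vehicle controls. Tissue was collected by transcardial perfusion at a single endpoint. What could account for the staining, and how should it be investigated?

The likeliest cause is barrier leakage from the cannula or infusion, given the implanted-side bias and affected controls. Incomplete perfusion could add variability, while ablation may worsen leakage through inflammation or, with NG2 or PDGFRβ drivers, pericyte loss.

Start with existing sections. Staining that fades away from the track suggests surgical injury, so use a finer cannula or slower flow. Retained red cells suggest poor perfusion, so improve the flush. In mice, check whether an anti-mouse secondary is detecting endogenous IgG unintentionally. Distant leakage with reduced CD13-positive pericyte coverage implicates ablation and warrants a lower dose.

To confirm, circulate a fixable intravenous tracer for about 30 minutes before perfusion, at early and late timepoints. Compare treated transgenics with vehicle controls and prodrug-treated wild types, scoring blind. Only leakage exceeding both supports an ablation effect.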